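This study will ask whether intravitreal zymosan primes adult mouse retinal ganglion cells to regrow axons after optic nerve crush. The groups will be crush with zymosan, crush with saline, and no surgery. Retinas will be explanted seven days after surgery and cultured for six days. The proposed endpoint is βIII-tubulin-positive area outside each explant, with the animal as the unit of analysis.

Two of the three groups receive an eye injection, which bears on what the tubulin stain will label. In adult rat explants grown serum-free on laminin, prior pressure-induced ischemia and injection increase glial outgrowth, and βIII-tubulin-positive glia rise from a handful to dozens per explant. Area includes those cells and could overstate axon growth to an unknown degree. Ischemia is the probable trigger, but the puncture or injection may be responsible. Bench experience suggests fewer glia after crush, so we will check our mouse preparation before relying on area.

1. All groups will be stained for βIII-tubulin, GFAP and nuclei. Single-stain controls will be used to assess bleed-through.
2. Images will cover the whole circumference and will be coded before analysis.
3. For explants from several retinas in each group, we will measure tubulin area with and without glial signal. Tubulin-positive cell bodies and unresolved overlaps will be treated as possibly glial. Axons that can be traced across glia will be retained.
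4. Area will remain the endpoint only if the possibly glial signal is negligible in all three groups and removing it leaves the group differences unchanged. This step detects possible contamination and will not be used to assign its cause.
5. If either condition fails, a blinded scorer will count all tubulin-positive, GFAP-negative fibers passing 200 µm from the explant edge. This is a method in current use, chosen on reasoning rather than on a trial against area.
6. Fibers running along glial processes will be traced individually. We will not delete GFAP-positive pixels wholesale, because that also deletes axons.
7. Glial outgrowth and double-positive cells will be reported as separate outcomes, since they can rise together with true axon growth.

We will fix the endpoint by this rule before the main analysis, average explants within each animal, and test zymosan against saline on that endpoint.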